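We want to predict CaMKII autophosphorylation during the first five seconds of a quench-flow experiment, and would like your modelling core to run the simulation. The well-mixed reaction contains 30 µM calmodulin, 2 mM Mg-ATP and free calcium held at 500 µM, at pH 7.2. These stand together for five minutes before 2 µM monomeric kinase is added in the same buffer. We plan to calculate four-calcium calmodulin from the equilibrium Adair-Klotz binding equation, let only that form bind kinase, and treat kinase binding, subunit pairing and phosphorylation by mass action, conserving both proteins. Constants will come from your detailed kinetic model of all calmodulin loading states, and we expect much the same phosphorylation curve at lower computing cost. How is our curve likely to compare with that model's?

The output I am comparing is accumulated phosphorylated kinase, which depends on how quickly calmodulin-bound monomers form and pair. With shared constants, the curves can separate only if calcium loading is away from equilibrium or if partly loaded calmodulin carries appreciable flux.

I'll take timing first. Calcium exchange on free calmodulin takes a fraction of a second, so five minutes is ample, and adding kinase in the same buffer creates no calcium jump. ATP binds some calcium, but the 500 µM is a maintained free concentration, so neither ATP nor protein draws it down.

Next I need the size of the omitted population. Calmodulin's stepwise dissociation constants run from roughly one to a few tens of micromolar. With a last step around 5 to 25 µM, the ratio of three-calcium to four-calcium forms is 0.01 to 0.05, leaving about 95 to 99% fully loaded. Magnesium competition could lower that somewhat in the tube, but any allowance for it in the constants enters both calculations.

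Could the remaining few percent do disproportionate work? At low calcium, partly loaded forms matter because they vastly outnumber the full form, bind kinase and then finish loading on it. Here they are scarce, bind more weakly and support slower phosphorylation. The detailed model will recruit a little kinase through them, but those complexes should fill within milliseconds and join the pathway the reduced model already contains. Calcium loss from bound calmodulin should matter even less, since kinase binding tightens calcium affinity.

I also wonder whether the kinase could drain the four-calcium pool, particularly once phosphorylation traps calmodulin. It can take at most 2 of the 30 µM, protein conservation accounts for that, and the loaded fraction of the remainder is fixed by free calcium. With about 28 µM available, the kinase should be essentially saturated very early in either model. Pairing and phosphotransfer then set the pace, and those steps have the same constants in both.

I therefore expect the two curves to be nearly superimposed over the five seconds, probably within a few percent, although that agreement would not carry over to low or changing calcium. I would run the reduced model as proposed.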